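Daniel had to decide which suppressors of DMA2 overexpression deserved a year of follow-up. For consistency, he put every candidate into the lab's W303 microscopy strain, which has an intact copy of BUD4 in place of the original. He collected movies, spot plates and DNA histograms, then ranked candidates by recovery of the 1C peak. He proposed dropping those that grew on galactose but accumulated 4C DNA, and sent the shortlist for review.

Retest the candidates with W303's original truncated allele alongside intact BUD4 before discarding any. Holding the background constant looks careful, but hides any rescue that depends on it. Daniel's rule would reject TEM1-Q79L, which restores septin clearance and proliferation either way, yet brings back the 1C peak only when Bud4 is truncated.

For each allele, he needs a control, the defect alone, the candidate alone and the combination. Knocking out BUD4 is no shortcut, since that alone lets most DMA2-overexpressing cells clear septins. He should spot all eight strains and follow their DNA into the second cycle. Movies, at roughly two-minute intervals, should include the intact set and at least the truncated defect and combination strains.

After checking that the defect appears in both backgrounds, he should replace his ranking with separate entries for clearance, constriction, division and growth under each allele, and choose from those profiles. He cannot predict them from Tem1: the effect is unexplained, and Cdc14 tethered to spindle pole bodies restores division despite intact BUD4.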